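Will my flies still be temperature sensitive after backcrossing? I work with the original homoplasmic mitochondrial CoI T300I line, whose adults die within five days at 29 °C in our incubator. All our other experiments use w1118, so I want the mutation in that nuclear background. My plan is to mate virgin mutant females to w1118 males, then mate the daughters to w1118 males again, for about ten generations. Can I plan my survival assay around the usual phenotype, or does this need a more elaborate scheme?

Your scheme is fine, and you should expect the usual phenotype. T300I loses its lethality when it is remade in mtDNA encoding proline instead of leucine at CoIII residue 109, which can happen with w1118 mothers. You are using w1118 only as fathers. Your females descend from the original mutant and pass on its whole mitochondrial genome, leucine included, so there is no donor to choose. Backcross at a permissive temperature, treat your control line the same way, and run the customary small test at 29 °C, since nuclear background can affect any phenotype.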